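A hasty reader calls a skin scraping negative for scabies because it holds no whole mites, eggs or fecal pellets. Yet blades chop mites up, and hatching splits eggs, so the evidence may be lying there as scraps, dismissed as debris. Any search for one appearance of a thing risks discarding its other appearances.

**Exercise.**

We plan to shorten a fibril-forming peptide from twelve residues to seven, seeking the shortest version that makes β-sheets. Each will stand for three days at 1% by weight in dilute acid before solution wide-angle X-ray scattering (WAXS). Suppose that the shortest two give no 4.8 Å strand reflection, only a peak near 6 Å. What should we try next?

**Solution.** One signature is being asked to represent a whole class of structures, so members that lack it will be counted as missing. The 4.8 Å reflection corresponds to the intact mite, and the 6 Å peak may be the overlooked fragment. Rejecting these two peptides could make the minimum length too long.

Unlike a fragment under the microscope, however, the unfamiliar peak cannot confirm the diagnosis, so we need another method.

β-sheet fibrils can lack the 4.8 Å reflection, possibly because their strands pack obliquely. A 6 Å peak may be the distance between stacked sheets, although 8–12 Å is more familiar. Remove trifluoroacetate and record infrared spectra in D₂O, matching the scattering samples in concentration, acidity, counterion and age. Look for a strong, narrow band near 1620 cm⁻¹, and check for fibrils by cryo-electron microscopy. If both appear, report differently packed β-sheets, with stacking as a tentative assignment.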